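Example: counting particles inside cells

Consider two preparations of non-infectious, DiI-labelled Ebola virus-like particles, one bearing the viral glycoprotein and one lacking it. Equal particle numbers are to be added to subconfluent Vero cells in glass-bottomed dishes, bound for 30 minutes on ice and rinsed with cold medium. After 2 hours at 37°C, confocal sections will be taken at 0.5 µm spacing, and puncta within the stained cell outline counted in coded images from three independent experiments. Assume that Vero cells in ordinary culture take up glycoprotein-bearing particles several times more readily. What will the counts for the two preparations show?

The error I would least expect to cancel is counting surface particles as internal. Particles lacking glycoprotein can still attach through envelope phosphatidylserine, and confocal axial resolution, roughly 0.7–1 µm, cannot separate inside from outside at a Vero cell's thin edge. Even an equal background compresses a ratio: illustrative true counts of 25 and 5 become 28 and 8 with three surface particles each. To bring that ratio below 1.5, however, you would need more than 35 misassigned particles per cell. That is unlikely after rinsing and two hours of uptake, with sections resolving the thicker cell body.

Equal particle numbers also need not give equal numbers of visible spots. The preparations could differ in brightness, and particles sharing an endosome count as one, which costs the better-internalised preparation more. DiI labels the lipid envelope both possess, so a severalfold detection difference is unlikely, and imaging each preparation on glass would check it. Merging should narrow the gap without erasing it unless the cells are heavily loaded.

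Finally, your cells are chilled and rinsed, unlike those in ordinary culture. Cold pauses endocytosis and disturbs the cytoskeleton, but recovery takes minutes against a two-hour incubation. The rinse restricts the assay to particles that have attached, and glycoprotein is more likely to help than hinder that step.

You should see clearly more puncta per cell with glycoprotein-bearing particles, probably severalfold more, with a low but nonzero count for those lacking it. The measured ratio may be somewhat below the true uptake ratio. It reflects attachment and internalisation together, and does not by itself show fusion or escape into the cytoplasm.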